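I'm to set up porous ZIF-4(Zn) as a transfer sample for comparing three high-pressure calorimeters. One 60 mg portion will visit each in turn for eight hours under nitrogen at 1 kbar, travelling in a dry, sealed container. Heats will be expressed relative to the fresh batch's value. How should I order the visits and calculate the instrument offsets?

Moisture in transit comes to mind first, but the sealed container deals with that. What I haven't questioned is the medium common to every run. Anything so concentrated can turn a minor interaction into a steady drift. Tris buffer shortens the life of a reduced form of vitamin B12 in the protein CarH, possibly by reacting with it, while giving perfectly tidy data.

Nitrogen inside the pores would age my standard too, and I'd blame the later instruments for reading low. Far below its published collapse thresholds, ZIF-4 changes lastingly over about a day. Its transition climbs tens of kelvin, probably from retained gas, and much becomes inactive, partly as a dense polymorph.

So I'll first expose fresh portions for 12, 24 and 36 hours, looking for a plateau. I'll circulate plateau powder as a new material, with its own ambient transition and phase fractions. Since storage and reuse can shrink the heat further, I'll remeasure both between visits before calculating any offset.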